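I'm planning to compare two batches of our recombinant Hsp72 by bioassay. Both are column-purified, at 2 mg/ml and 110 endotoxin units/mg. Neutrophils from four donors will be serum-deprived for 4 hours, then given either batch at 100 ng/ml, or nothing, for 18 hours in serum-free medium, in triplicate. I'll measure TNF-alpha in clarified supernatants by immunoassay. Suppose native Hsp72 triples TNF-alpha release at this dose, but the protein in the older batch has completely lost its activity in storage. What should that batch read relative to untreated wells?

My first concern is endotoxin, since it would survive storage that inactivated the protein and could make a dead batch look active. At 100 ng/ml, I have 0.0001 mg of protein per ml, so 110 units/mg gives 0.011 units/ml. At roughly 100 pg per unit, that is about 1 pg/ml of lipopolysaccharide.

How much would I need to move TNF-alpha? Neutrophils generally need something like nanograms per ml for substantial release, and they respond less well without serum, which supplies LPS-binding protein and soluble CD14. I am therefore roughly a thousandfold short. Contaminating monocytes are more sensitive, but 1 pg/ml is marginal for them even with serum. Hsp72 might help deliver LPS, but I doubt that could close such a gap. The stock is also diluted 20,000-fold, so storage buffer should contribute nothing appreciable.

Next I wonder whether the cells last long enough. After 22 hours without serum, many neutrophils will be apoptotic, and released proteases may degrade some TNF-alpha. That could lower the absolute readings, but untreated wells face the same conditions, and the supposed tripling with native protein means that enough cells respond. Neutrophils make little TNF-alpha, so the baseline may be only a few to tens of pg/ml. If it falls below the assay's quantification limit, I would compare concentrations and avoid ratios, but this would not create a response to inactive protein.

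I expect the older batch to read essentially the same as untreated wells, about 1-fold, against about 3-fold for the active batch. The endotoxin delivered at this dose is too low to disguise the loss of activity.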